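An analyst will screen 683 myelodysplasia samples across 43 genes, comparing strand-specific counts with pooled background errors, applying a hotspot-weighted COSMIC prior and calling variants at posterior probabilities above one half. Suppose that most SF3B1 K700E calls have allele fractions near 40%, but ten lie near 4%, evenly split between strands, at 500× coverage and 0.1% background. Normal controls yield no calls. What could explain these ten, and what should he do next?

At 500× coverage, 4% means about 20 mutant reads, ten on each strand, where background predicts about half a read in total. A hotspot prior can tip a borderline observation of a few reads over the threshold, but these counts are roughly forty times background. Even allowing for overdispersion, they should be called without the hotspot weighting. The strand balance and clean controls also argue against noise.

The mutant molecules could still have come from someone else, since K700E is common in this cohort. Index misassignment is too small an effect: if roughly 1% of reads were misassigned and a fifth of the pool carried the mutation at 40%, it would contribute only about 0.08%. Physical carryover could affect individual wells while sparing the controls, but about a tenth of each sample would have to come from a strongly positive patient. That is substantial contamination, and nothing described points to it. It is also easy to check, because mixed genomic DNA would bring foreign germline alleles at roughly 5% or 10%.

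Biologically, 4% corresponds to a heterozygous mutation in about 8% of the sampled cells. SF3B1 is usually an early mutation in the dominant clone, which explains the calls near 40%, but ten exceptions among 683 patients are quite credible. They could be subclones, small independent clones, or larger myeloid clones diluted by lymphocytes or reduced by treatment.

The ten are most likely real low-level K700E mutations, and he should keep them. He should check the existing reads for foreign SNP alleles and the plate map for clustering, then confirm by droplet digital PCR, ideally on a fresh extraction. Comparing other mutations in each sample will then help explain them: another driver near 40% indicates a minor SF3B1 clone, whereas uniformly low fractions suggest a sample with little neoplastic content.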